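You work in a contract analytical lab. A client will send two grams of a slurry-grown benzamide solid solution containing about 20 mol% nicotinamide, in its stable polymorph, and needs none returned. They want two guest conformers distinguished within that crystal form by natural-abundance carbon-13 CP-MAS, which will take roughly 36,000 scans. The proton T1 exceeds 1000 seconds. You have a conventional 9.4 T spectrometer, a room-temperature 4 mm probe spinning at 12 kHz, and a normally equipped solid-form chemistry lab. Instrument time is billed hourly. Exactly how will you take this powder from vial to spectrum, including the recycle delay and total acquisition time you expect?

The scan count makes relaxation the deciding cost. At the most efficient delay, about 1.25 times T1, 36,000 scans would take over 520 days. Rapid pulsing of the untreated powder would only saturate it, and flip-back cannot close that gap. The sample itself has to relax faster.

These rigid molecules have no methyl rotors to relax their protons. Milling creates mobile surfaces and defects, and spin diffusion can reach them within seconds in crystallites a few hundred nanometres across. Is there any reason to keep the powder pure while milling it? The client wants the crystal form preserved but needs nothing back, so an additive is acceptable. Reaching a surface quickly only helps if relaxation there is fast, and paramagnetic copper(II) should be a far stronger sink than a defect. Grinding it in dry avoids dissolving the solid solution, and the stable polymorph is the one most likely to withstand that treatment.

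Those arguments justify doping without supplying a dose or a final T1. Both are matters of trial: about 1.6 mol% anhydrous CuCl2, milled hard, can give a T1 around one second with no change in diffraction. There is little evidence on how general that is, so saturation recovery on the milled powder is the test.

I would dry ball-mill 300 mg with 5.4 mg anhydrous CuCl2 for 30 minutes at 30 Hz, pack, and acquire ramped CP-MAS at 12 kHz. Against the risks of structural change and uneven doping, I would first check the powder pattern and remeasure T1. At 1.3 times T1, I expect a 1.3 second delay and about 13 hours.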